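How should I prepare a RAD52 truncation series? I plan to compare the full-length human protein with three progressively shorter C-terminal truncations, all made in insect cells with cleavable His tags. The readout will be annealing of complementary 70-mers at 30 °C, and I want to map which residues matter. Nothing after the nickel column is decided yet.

Best answer: Your map assumes that shortening a subunit leaves the larger complex alone. When a protein has several ways of assembling, trimming it may push more molecules into a sluggish arrangement. Activity then drops even though the active arrangement works as well as ever.

For RAD52, the poorer annealer is a closed ring of eleven subunits, which can bind ssDNA around tenfold more weakly than the open ring. C-terminal deletions can increase its share, so your apparent annealing motif might only mark where closure becomes favoured. Reports are mixed, with one lab seeing closed rings alone, so find out what you have.

Gels, intact mass and CD won't tell you. Put each construct over a high-resolution cation exchanger at pH 7.0 with a 0.2–0.6 M NaCl gradient. Expect any open rings first, and verify by electron microscopy class averages, because each truncation can change the charge. Then assay matching forms, ideally open, titrating from below one ring per strand because excess RAD52 inhibits. A defect that vanishes after separation points to control of ring opening. For one that remains, follow up with a direct binding test.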